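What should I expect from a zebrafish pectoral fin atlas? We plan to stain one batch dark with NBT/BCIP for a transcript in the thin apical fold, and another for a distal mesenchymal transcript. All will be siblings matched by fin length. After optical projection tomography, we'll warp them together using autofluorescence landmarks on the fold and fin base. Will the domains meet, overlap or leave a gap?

Best answer: The usual worry is mismatched growth, which matching by fin length largely covers.

I'd look instead at your reliance on an image to divide two tissues in contact. If the method can't resolve their border, material from one gets counted in the other. In placental sequencing, RNA from adhering maternal cells gets counted as fetal, and can survive correction, probably because those cells differ from the maternal reference tissue.

Your fold is the adhering neighbour, and dark stain may also erase the autofluorescence needed to position it. In limb buds, signal from a hidden apical ridge maps inward, with no gap, probably owing to blur and poor landmarks. I would suspect the same in fins, giving a false band of coexpression.

Scan a staining series and look for holes in the fold's autofluorescence. If they appear, try fluorescent tyramide detection without glutaraldehyde, which should lessen the overlap. Map markers known to occupy the two separate layers to gauge what remains, and use sections to decide which layer expresses each gene.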